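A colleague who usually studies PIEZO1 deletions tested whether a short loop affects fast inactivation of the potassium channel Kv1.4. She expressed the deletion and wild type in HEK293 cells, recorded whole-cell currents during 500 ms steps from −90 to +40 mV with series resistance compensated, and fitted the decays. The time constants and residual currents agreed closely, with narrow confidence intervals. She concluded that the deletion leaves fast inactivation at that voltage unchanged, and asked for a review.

Her conclusion is sound. An unchanged decay is unreliable when the stimulus fades during the measurement, as happens when a cell relaxes under a poking probe and PIEZO1 channels probably deactivate. Such results need pressure clamp, although laboratories differ on how much poking conceals. Here the stimulus is voltage, which the amplifier maintains throughout the step, so the decay can be read as inactivation in the ordinary way. After the routine check that residual voltage error is small in her recordings, she should report the comparison as written.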